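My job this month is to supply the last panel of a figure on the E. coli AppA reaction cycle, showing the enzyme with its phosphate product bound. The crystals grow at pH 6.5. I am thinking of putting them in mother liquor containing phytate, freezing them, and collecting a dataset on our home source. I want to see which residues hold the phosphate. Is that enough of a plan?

The pH makes me pause, because AppA crystals grown at 6.5 show no inositol hexakissulfate after an unoptimized soak. That sulfated mimic loses much of its potency as the pH rises, which is the likely reason, and I would move to pH 3.0 if I needed its complex.

But my panel is supposed to show phosphate. I am supplying the real substrate and letting the enzyme hydrolyze it, and a substrate soak at pH 6.5 gives the product complex. An acid transfer would add handling to a procedure that already delivers what I need.

I will grow the crystals in their usual condition and pick several clean single ones. I will then prepare the phytate soak from mother liquor, checking that the added substrate has not shifted the pH from 6.5. After transferring the crystals, I will harvest them at a few different times, so that I have a choice if longer exposure harms their order. I will cryoprotect at the growth pH, cool them in liquid nitrogen, and collect a full dataset from whichever diffracts best.

For the analysis, I will refine the protein before placing anything in the active site, and then examine an omit map. I expect a compact tetrahedral peak. In an inhibitor experiment that would be a disappointment, but here it is the shape I am after. Sulfate looks much the same in such a map, so I will keep it out of my solutions. I will fit phosphate, check that its B factors are reasonable beside those of its neighbors, and measure the hydrogen-bond distances for the figure. I do not need density for an inositol ring, and I will not build one without it.

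The plan stands, and I will soak with phytate at pH 6.5.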